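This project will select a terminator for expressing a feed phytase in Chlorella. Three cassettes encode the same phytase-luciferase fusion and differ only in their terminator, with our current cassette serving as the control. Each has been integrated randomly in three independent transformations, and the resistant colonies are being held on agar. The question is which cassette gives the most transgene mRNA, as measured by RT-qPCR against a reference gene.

A quick comparison of whole-plate pools could wrongly declare the terminators equivalent. Our working model is that pool signal equals f × m + b, with f the expressing fraction, m the mean among expressers and b the background. At low f, background can pull mRNA ratios toward one regardless of pool size, even where luciferase distinguishes the cassettes. Activity screening will therefore precede extraction.

The concern comes from Chlamydomonas, whose transformants are often mostly silent, although f ranges from below 5% to around 80%. Evidence is limited and inconsistent across laboratories, so we will check whether it applies to Chlorella.

1. From every transformation, 160 randomly chosen colonies will grow in 200 µL TAP for three days. These are starting values.
2. Luminescence, less the parental signal, will be divided by chlorophyll fluorescence at 440 nm excitation and 680 nm emission. The proportion above background estimates f.
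3. If expressers are scarce, the five highest per transformation will advance. Five positives require about 5/f colonies on average, and any shortfall will enlarge every screen equally. Enrichment may be omitted if all cassettes yield mostly expressers.
4. Selected clones will be expanded individually and reassayed for loss of expression.
5. Equal cell numbers will be combined for DNase-treated RNA, giving one biological replicate per transformation.
6. Fold change will be 2^(−ΔΔCq), where ΔCq is transgene minus reference Cq, and ΔΔCq is test minus control ΔCq.
7. Leftover colonies will be pooled by cassette, grown overnight and assayed for luciferase.

Amplification must be well separated from parental and no-reverse-transcriptase controls. We will examine whether mRNA tracks activity in both selected and unselected pools. The report will list top-expresser fold change, f and unselected activity separately, noting that enriched values are not population averages and exclude clones whose RNA yields no active protein.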